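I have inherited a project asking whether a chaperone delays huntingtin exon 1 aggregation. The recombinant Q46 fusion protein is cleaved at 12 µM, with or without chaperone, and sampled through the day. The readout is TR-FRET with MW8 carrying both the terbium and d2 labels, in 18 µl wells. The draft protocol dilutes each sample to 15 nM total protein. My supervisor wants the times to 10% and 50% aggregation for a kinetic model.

The early time point decides my dilution. At 15 nM total, even complete aggregation falls below this assay's floor of roughly 40 nM in monomer equivalents. Working just above the floor would also mislead me, because early aggregates would be invisible and the lag would look too long.

I need the total concentration multiplied by 0.1 to be several times the floor. A final 1.5 µM gives 150 nM at 10% aggregation. I will dilute samples fourfold in buffer with albumin and Tween-20, then add 9 µl to 9 µl of antibody mix. Scaling from 1 ng donor and 10 ng acceptor per 6 µl gives 3 ng and 30 ng.

The window is only about two logs wide and rests on sparse evidence, so I will first titrate fully aggregated material twofold from 3 µM to about 20 nM. I need proportional signal from 150 nM to 1.5 µM, and a rise on dilution would suggest a hook. Uncleaved protein and cleaved Q16 will check specificity. If that span does not fit, I will switch to washed electrochemiluminescence and dilute for its picomolar sensitivity.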